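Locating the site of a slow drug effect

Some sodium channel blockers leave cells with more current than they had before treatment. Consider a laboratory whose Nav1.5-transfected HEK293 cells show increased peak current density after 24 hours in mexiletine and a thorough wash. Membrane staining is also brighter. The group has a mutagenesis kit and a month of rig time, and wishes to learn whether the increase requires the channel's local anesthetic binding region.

The customary test is to mutate F1760, the chief determinant of acute block, but F1760A channels still gain current during long mexiletine exposure. Anyone relying on that mutant alone could wrongly dismiss the entire region.

The better first construct is Y1767A, which loses the increase. One drug can depend on different residues for different actions. Docking suggests that, in closed or inactivated channels, Y1767 faces a side opening of the pore, where it can hydrogen-bond to neutral mexiletine. The molecule appears too small to touch F1760 as well.

Express wild type and Y1767A, adding F1760A if time permits. Treat half of each transfection with 100 µM mexiletine and half with vehicle for 24 hours. After washout, record from about −140 mV in roughly 15 mM external sodium. Compare treated-to-vehicle current density ratios through the construct-by-treatment interaction, with cells nested within transfections. Expect wild type above one and Y1767A near one.

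The evidence for this model is limited and includes no direct binding measurements. Check the mutant's baseline expression and gating before interpreting a lost response.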